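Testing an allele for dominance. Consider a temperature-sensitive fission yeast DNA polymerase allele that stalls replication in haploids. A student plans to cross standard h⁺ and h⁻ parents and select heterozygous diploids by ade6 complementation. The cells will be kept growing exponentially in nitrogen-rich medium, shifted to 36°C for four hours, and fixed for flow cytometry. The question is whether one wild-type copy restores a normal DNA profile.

Diploids of this kind need special care when they are starved of nitrogen to induce meiosis. In minimal sporulation liquid, even wild-type cultures can include cells that mate or fail to express both mating types, probably because mat1 is unstable. Such cells might confuse a meiotic DNA histogram, which is why new meiosis projects use nonswitching, doubly marked H1Δ17 parents.

Here the cells keep growing with ample nitrogen. They are not being asked to mate or enter meiosis, and mitotic replication does not require expression of both mating types. Ordinary ade6 diploids therefore suit the test.

Prepare fresh heterozygous, homozygous wild-type and homozygous mutant diploids. Grow them side by side at the permissive temperature, and sample each before and after the shift. Fix the cells, digest the RNA, stain the DNA, and exclude clumps from the analysis. Check that the homozygous mutant shows the expected defect.

If the heterozygote matches the wild type, conclude that the allele is recessive for this phenotype. If it matches the mutant, call it dominant, and if it lies between them, call it partially dominant.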